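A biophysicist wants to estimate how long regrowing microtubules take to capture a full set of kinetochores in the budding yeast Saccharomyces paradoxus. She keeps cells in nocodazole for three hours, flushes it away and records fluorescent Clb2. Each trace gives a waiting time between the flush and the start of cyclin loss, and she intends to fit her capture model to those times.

Let A be the time when the last kinetochore attaches, and D the time when APC/C starts destroying Clb2. She wants A but measures D. Substituting one for the other requires that D always closely follow A.

Now consider the wait. Recapture can take an hour, and modelling suggests that inhibition weakens as free kinetochores dwindle. A fluctuation can then activate APC/C early, giving D < A. Her distribution is therefore a mixture:

f(D) = s × f(D | slipped) + (1 − s) × f(D | satisfied).

The components overlap, so timing cannot classify a cell. Counting every degrading cell as satisfied inflates that count by 1/(1 − s). In S. cerevisiae, s can exceed one half, more than doubling the count. For her species, it must be measured.

She therefore needs a second observable, Mad2-GFP, filmed with Clb2 from G1. She should deconvolve the stacks, maximum-project them, apply a Laplacian-of-Gaussian filter and take each cell's maximum, L. With T = 1.1 × the highest G1 value, s is the fraction of fully degrading cells with L(D) > T. Nearby thresholds should give similar answers.

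Mad2 disappearance then serves as her proxy for A. Slipping cells tell her only that A > D.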